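An electrophysiologist would assume that current lost when peroxide joins two channel cysteines reflects the new bond. Some of it can be lost through an unpaired cysteine, possibly oxidised beyond repair, so the bond's effect is exaggerated.

An amyloid researcher would assume that clusters silenced by an inhibitor of formation on fibrils were made on fibrils. But that inhibitor can also inactivate existing clusters of another origin. Each reagent lowers one signal in two ways.

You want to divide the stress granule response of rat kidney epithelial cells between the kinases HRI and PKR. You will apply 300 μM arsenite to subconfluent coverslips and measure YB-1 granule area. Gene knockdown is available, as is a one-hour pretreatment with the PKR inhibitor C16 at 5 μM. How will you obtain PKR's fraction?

Subtracting a drug-treated value would pool every way that the drug lowers the signal.

- **Reagent:** peroxide, fibril-route inhibitor, C16.
- **Credited process:** bonding, formation on fibrils, PKR signalling.
- **Hidden contribution:** lone-cysteine damage, neutralisation, impaired granule assembly.

PKR's fraction would come out far too large. Under these conditions, C16 leaves hardly any granules, yet eIF2α phosphorylation, driven mainly by HRI, is unchanged. In common with actinomycin D, it redistributes nuclear HuR and TIA-1 to the cytoplasm, an indicator of suppression whose causal role is unproven.

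Use knockdown for the estimate. Before trusting any C16 result, check phospho-eIF2α, vary dose and pretreatment time, and plot granule signal against the nuclear-to-cytoplasmic HuR ratio. Exclude conditions that lower that ratio.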